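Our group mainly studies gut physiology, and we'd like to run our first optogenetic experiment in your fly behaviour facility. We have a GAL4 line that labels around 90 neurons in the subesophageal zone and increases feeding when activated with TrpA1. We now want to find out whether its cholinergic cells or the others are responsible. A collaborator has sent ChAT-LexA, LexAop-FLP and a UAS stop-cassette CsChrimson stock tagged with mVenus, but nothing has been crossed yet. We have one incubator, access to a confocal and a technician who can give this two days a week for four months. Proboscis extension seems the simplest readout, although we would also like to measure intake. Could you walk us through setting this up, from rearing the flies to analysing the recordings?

Validate the genetics first, because flip-out permanently captures developmental ChAT expression and can label non-cholinergic adult cells. It may also label cells outside your 90, which could themselves affect feeding. Allow six to eight weeks to combine the four transgenes, then label about ten brains for mVenus and ChAT, using in situ hybridisation because ChAT antibody stains cell bodies poorly. Compare cell positions and projections with the whole GAL4 pattern, since a count below 90 can still include extra cells. To test the other cells, order LexAop-GAL80 and plain UAS-CsChrimson to combine with your GAL4 and ChAT-LexA. If the flip-out matches staining or the GAL4 pattern poorly, rely on this GAL80 approach or use a ChAT split-GAL4 intersection, checked the same way.

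Meanwhile, pilot with the whole GAL4 driving CsChrimson, your positive control. Rear at 25°C in foil-wrapped vials and give young adults 0.4 mM all-trans-retinal food for three days. Include no-GAL4 and no-retinal controls, and image no-LexA flies for leak.

Mount cold-anaesthetised flies, allow two hours of humid recovery and satiate them with water. Film from the side under infrared at 30 frames per second or more. Give five two-second pulses of 625 nm light a minute apart, starting around 0.1 mW/mm². Test light alone and with 50 mM sucrose on the legs, using fed or briefly starved flies to avoid a ceiling.

For intake, offer blue-dyed sucrose for 15 minutes under pulsed light, then read homogenate absorbance at 630 nm. Intake can rise without extension changing.

Aim for 30 flies per genotype for extension and eight groups of five for intake, across three days. Score videos blind and compare each fly's response fraction between genotypes.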